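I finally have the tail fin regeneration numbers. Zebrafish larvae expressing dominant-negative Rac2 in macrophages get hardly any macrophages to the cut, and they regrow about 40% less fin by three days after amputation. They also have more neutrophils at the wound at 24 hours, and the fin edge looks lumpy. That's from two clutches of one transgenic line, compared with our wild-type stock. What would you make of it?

It looks like a real macrophage requirement, and it fits what is seen when larval macrophages are ablated. Most likely, without macrophages at the cut, dead cells and neutrophils linger, inflammation fails to resolve and the blastema grows poorly. The lumpy edge could be uncleared corpses or disorganized epidermis. Macrophages also supply signals that promote proliferation, so the extra neutrophils aren't necessarily causing the defect.

The main weakness is the comparison with your wild-type stock, since background and developmental rate both affect regrowth. Outcross heterozygous carriers and compare positive and negative siblings from three clutches, with about 20 larvae per group per clutch. Cut just beyond the notochord at your usual age, keep larvae in individual wells and measure new fin area blind. Include uncut siblings to check that the fin grows normally anyway.

In that repeat, count neutrophils at 6, 24 and 48 hours. A similar early peak followed by a slow decline indicates failed resolution, whereas an early excess suggests greater recruitment. Use extra larvae for TUNEL or acridine orange at 24 hours and EdU at 24 to 48 hours. I'd expect more corpses and fewer dividing cells. To test whether neutrophils do the damage, cross in mpx-driven Rac2 D57N to keep them from the wound too. Improved regrowth would implicate them, while no improvement would favor debris or missing macrophage signals.

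Because this is one insertion, confirm it with a second founder, or deplete macrophages using clodronate liposomes, with PBS liposomes as the control. If depletion doesn't reproduce it, suspect the insertion or leaky expression in the fin. Also count total macrophages in uncut larvae, so you can say that they are present but fail to arrive.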